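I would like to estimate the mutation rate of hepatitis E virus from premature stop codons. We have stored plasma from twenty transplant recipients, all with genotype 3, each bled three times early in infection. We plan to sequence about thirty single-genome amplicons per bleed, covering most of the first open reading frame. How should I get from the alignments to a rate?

Start from the fact that you will be drawing relatives from one reproducing population, again and again. Among relatives, a change that happened once can be seen many times, and a rate needs the number of times it happened.

Stops are supposed to escape this by being lethal. Yet in hepatitis C they can persist, probably because intact genomes in the same cell provide the missing proteins. I can only suspect the same of your virus, but if it holds, counting each stop-bearing sequence will make replication look sloppier than it is. A stop that returns in later bleeds with the same linked mutations would support that suspicion.

First screen for host editing, particularly excess G-to-A changes at tryptophan codons in APOBEC3-preferred contexts. Editing can strike one site repeatedly, so give any such targets their own rate and merge their repeats only with evidence of common descent.

For the other sites, call stops against each founder lineage's consensus, pool each patient's three bleeds, and count each combination of position and substitution once. Among ninety genomes, ordinary polymerase errors will almost never match by chance. Keep matches separate if they come from different patients or clearly arose in different founder lineages.

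That gives N. For T, sum the possible stop-creating substitutions over every genome, including identical ones. Report 3N/T with an exact Poisson interval, alongside the uncollapsed estimate.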